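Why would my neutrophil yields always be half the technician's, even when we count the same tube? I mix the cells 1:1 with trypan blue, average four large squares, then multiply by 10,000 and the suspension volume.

You're leaving out the dilution factor. Mixing 1:1 with trypan blue halves the cell concentration, so you need to multiply by two.

Total cells = average count per large square × 2 × 10,000 × suspension volume in mL. For example, an average of 50 from a 1 mL suspension means one million cells, where your calculation gives 500,000.

You can correct your earlier yields by doubling them, and viability percentages are unaffected. Any experiments set up from those counts received twice the intended number of cells, so note that before comparing them with new runs.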